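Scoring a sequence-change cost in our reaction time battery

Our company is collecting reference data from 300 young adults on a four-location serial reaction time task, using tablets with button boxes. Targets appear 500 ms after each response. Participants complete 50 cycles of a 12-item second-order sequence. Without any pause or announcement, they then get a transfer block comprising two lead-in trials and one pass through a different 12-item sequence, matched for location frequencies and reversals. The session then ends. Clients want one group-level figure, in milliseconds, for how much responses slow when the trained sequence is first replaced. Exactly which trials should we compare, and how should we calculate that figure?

What the button boxes record is time from target to press, and what I want is the part added by replacing the sequence. That time also reflects general practice and fatigue, both of which will have shifted over 600 trials. An average across training would therefore be a poor baseline, whereas the final cycle sits only seconds from the transfer. With no pause or announcement, there is no recovery from rest or response to new instructions to separate them.

Next I need to know which transfer trials are comparable. In a second-order sequence, the previous two locations predict the next. The two lead-in trials have contexts that straddle the switch, so I would drop them. The following twelve form the matched set. Taking only the first few might seem closer to the moment of replacement, but fingers differ in speed and reversals tend to be slow, and the matching only holds over a complete pass. Any triplets shared with training are part of this particular replacement and can stay.

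Could the cost fade while I am measuring it? People would relearn over a long transfer block, but here each new triplet appears once. Some may become cautious after the first surprise, which is itself slowing caused by the change. Errors are different, because a quick press of the formerly expected button would pull the transfer time down, so I want correct responses only.

Twelve trials per condition would give a noisy individual score, but the clients want a group figure. If trial-to-trial variation is around 100 ms, it contributes about 40 ms of error to each person's difference and only 2 to 3 ms across 300 people. I have no need for a longer baseline.

Compare the twelve transfer trials after the lead-ins with the twelve trials of training cycle 50. For each participant, subtract mean correct response time in cycle 50 from mean correct response time in transfer. Report the average of those differences in milliseconds, with its 95% confidence interval. I am confident this captures the initial group slowing.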